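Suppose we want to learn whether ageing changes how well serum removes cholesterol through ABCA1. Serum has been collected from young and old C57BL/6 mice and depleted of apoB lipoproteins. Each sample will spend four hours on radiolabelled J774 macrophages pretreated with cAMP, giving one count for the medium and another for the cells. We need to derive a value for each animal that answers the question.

Label reaches the medium by several routes at once, and with mouse serum most of it bypasses ABCA1. Define efflux as E = 100 × medium / (medium + cells), less the corresponding serum-free blank. For induced cells,

E₁ = B + A,

where B is baseline efflux and A is the induced ABCA1 contribution. Equating E₁ with A requires B to be small. Here, however, expect E₁ around 10-12% and A around 1 point, within 0-2. Even a fraction borrowed from human serum can overestimate A severalfold.

We therefore need parallel wells without cAMP, which give E₂ ≈ B. Hence

A ≈ E₁ − E₂.

This is a proxy, since it assumes cAMP leaves other routes unchanged. Independent variances add, so

SE = sqrt(s₁²/n₁ + s₂²/n₂).

Three wells per condition with standard deviations of 0.5 give SE ≈ 0.4, almost half of A. Some estimates will thus be negative, and discarding them would bias the mean upward. Compare ages using one difference per animal. Because the expected size of A is thinly documented, set sample sizes from a pilot.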